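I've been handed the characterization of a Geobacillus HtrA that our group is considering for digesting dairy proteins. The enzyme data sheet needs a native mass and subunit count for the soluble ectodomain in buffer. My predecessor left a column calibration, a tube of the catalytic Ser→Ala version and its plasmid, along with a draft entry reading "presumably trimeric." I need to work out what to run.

The sheet describes the working enzyme, and that tube holds something different. Swapping the catalytic serine can shift an HtrA from single chains to mostly hexamers. I could refold it to release any captured peptides, but I would still be unable to exclude an effect of the swap. My essential job is therefore to measure wild type. I'll also strike "presumably trimeric," since Gram-positive ectodomains can be monomers.

1. I'll put the serine back in the plasmid, leaving the tag and both ends alone.
2. I'll take both versions through native nickel purification and size exclusion, collecting every peak. I'll look for self-cleavage before assuming it is a problem.
3. I'll confirm full-length wild type on SDS-PAGE, then incubate 10 µM enzyme with 10 µM β-casein at 37°C to check activity. A thermophile's enzyme may also need a warmer assay.
4. I'll load each version on the calibrated column at 10, 50 and 200 µM. Earlier elution with increasing load would suggest self-association. I'll cover roughly pH 6 to 9 as well, because acid separates some HtrA assemblies.
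5. I'll calculate apparent mass divided by sequence mass. A flexible monomer can come out somewhat above one, so unclear values go to multi-angle light scattering or ultracentrifugation.
6. I'll reinject each isolated peak. If exchange is slow, peak proportions may just record how I handled the preparation.
7. I'll enter the value for intact, active, substrate-free wild type. Anything unique to the variant gets labeled mutant-associated, and I can explore it by peptide mass spectrometry, refolding and adding substrate back.
8. I'll consider cryo-EM only for the shape of a large species, as it would overlook small monomers.

The mutation effect has little documentation, so my two proteins may agree, in which case the old stock is usable. If I can't obtain intact wild type, the entry will say "provisional." Either way, it won't describe the membrane-anchored enzyme.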